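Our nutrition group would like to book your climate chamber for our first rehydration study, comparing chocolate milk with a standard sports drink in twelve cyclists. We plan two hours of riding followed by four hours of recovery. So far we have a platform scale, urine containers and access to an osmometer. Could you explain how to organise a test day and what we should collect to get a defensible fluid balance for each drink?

Run a randomised crossover, with visits a week apart at the same time of day and a familiarisation ride to establish sweat rates. Have riders repeat their previous day's diet, avoid alcohol and hard exercise, and take a standard breakfast with 500 ml of water two hours before arrival.

On arrival, check that urine osmolality is below about 700 mOsm/kg and record nude mass after voiding. Start with 30 to 35°C, 40 to 50% humidity, a fan and about 60% of maximal oxygen uptake, aiming for 2% mass loss without drinking. Monitor core temperature and heart rate, stopping at 39.5°C or for symptoms. After 15 minutes of cooling, riders towel dry, void and reweigh.

Give 150% of the loss in four weighed portions over the first recovery hour. Match water content, since chocolate milk is only about 83% water against roughly 94% for sports drink. Seat riders at about 21°C with nothing else to consume. Collect all urine hourly, recording mass and osmolality, along with nude mass and gut symptoms. Your scale should resolve 50 g or better.

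Weigh riders around any bowel movement, bladder emptied first, and ask next day about later diarrhoea. This much chocolate milk may be incompletely absorbed after exercise, even without lactose intolerance, so counting urine alone could flatter it.

Net balance is water drunk minus exercise loss, urine, stool water and evaporation during recovery. Cross-check against body mass, which still includes unabsorbed fluid. Compare drinks within riders, taking stool as 75% and then 90% water, and call the ranking unresolved if it changes. Screen for milk allergy and lactose intolerance, and freeze drink and urine samples for sodium and potassium analysis.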